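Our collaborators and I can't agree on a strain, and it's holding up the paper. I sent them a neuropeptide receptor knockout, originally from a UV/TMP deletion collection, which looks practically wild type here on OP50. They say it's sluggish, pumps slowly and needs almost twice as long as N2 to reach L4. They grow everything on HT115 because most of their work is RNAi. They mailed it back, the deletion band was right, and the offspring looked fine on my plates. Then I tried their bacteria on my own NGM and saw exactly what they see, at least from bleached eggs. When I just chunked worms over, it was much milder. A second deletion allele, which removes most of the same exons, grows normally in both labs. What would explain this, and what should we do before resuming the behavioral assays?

Your strain probably carries a background mutation from the UV/TMP mutagenesis that makes it sensitive to HT115, so both labs are right. The healthy second allele argues against the receptor being responsible. Chunking likely softens the effect by carrying over older, well-fed larvae and OP50, even 1% of which can mask such a defect.

Outcross to N2 four to six times, following the deletion by PCR. Test several homozygous deletion lines, wild-type siblings and the second allele from bleached eggs on pure HT115. Healthy deletion lines, or slow siblings without the deletion, confirm a second mutation. If the two won't separate, suspect tight linkage and make a CRISPR deletion.

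Loss of the copper importer chca-1 causes this pattern, though other genes could too. If 10 µM copper chloride restores growth on HT115, sequence chca-1. Routine supplementation would only hide the mutation.

Meanwhile, resume with the second allele, using the same food and staging in both labs. Repeat the key behavioral results with the cleaned strain, including those from OP50, and report what both alleles share.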